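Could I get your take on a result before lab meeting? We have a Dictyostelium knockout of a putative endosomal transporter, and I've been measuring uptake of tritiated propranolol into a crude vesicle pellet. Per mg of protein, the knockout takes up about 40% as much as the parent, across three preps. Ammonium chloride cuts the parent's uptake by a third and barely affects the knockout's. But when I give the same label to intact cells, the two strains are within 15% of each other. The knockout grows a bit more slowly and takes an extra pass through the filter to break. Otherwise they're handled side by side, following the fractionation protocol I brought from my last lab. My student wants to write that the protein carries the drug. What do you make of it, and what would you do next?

I wouldn't write that yet. My bet is that the knockout's vesicles lose their acidity during preparation. Propranolol is a lipophilic weak base that accumulates in acidic compartments without a carrier, and the knockout lacks that ammonium-sensitive component, yet its intact cells are nearly normal. The extra filter pass is the obvious suspect.

Different pellet composition probably contributes too, since even with ammonium chloride the strains sit at roughly 67 versus 40. A real defect in endosomal pH comes third.

1. Start by giving both strains both pass numbers, measuring uptake and acid phosphatase latency. If uptake follows the passes, you have your explanation.
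2. Normalise to total acid phosphatase as well as protein, to correct for vesicle yield.
3. Measure pH with preloaded FITC-dextran in cells and vesicles. A difference appearing only after lysis implicates the prep.
4. Check that the inherited protocol suits Dictyostelium, whose vesicles can clump and lose acidity when isolated in more than roughly 25 mM monovalent ions. That doesn't hold in every lab, so compare your buffer with about 210 mM sucrose in low-salt HEPES/Tris, assaying both strains promptly with and without 2 mM MgATP.
5. Repeat whole-cell uptake with 20 mM ammonium chloride, since membrane binding could hide a difference.

A carrier claim needs different initial rates at matched pH, rescue by re-expression and ideally transport in another system. For lab meeting, say that isolated knockout vesicles show less pH-dependent accumulation, cause still unknown.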